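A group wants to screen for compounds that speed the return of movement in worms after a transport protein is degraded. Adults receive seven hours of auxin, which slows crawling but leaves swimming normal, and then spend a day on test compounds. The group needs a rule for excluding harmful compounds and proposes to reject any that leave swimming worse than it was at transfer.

Suppose protein stays low for R hours after a pulse of P hours, and swimming fails after D hours of depletion. Swimming then looks intact at transfer but may fail later whenever P < D < P + R. The proposed rule could therefore reject harmless compounds.

D depends on behaviour and life stage, so first measure it for both movements in age-matched adults on continuous auxin. Obtain R by following protein after washout. Then judge each compound against equally pulsed, vehicle-treated worms tested at the same hour.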